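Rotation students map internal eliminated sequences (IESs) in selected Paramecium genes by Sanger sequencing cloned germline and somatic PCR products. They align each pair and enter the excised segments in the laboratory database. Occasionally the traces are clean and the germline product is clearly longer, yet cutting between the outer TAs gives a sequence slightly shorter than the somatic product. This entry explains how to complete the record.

The missing bases may be a retained spacer and one TA, left between two IESs that aligned as one.

1. Keep the locus, because rejecting it could lose both elements.
2. Find two close somatic TAs and their spacer inside the germline segment, since these mark the inner boundaries.
3. Delete both TA-bounded parts. To exclude poor splits, require at least about 26 bp each, counting one TA, and an exact somatic match.
4. Sequence across all junctions from independent DNA before recording two IESs, because this procedure's reliability is unmeasured.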